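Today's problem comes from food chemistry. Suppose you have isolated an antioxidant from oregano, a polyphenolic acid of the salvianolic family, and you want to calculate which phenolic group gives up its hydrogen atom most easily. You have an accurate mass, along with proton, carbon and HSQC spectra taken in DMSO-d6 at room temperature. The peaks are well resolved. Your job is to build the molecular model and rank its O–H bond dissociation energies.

Most people would count the peaks, draw rings to match, make up the leftover hydrogens with hydroxyls and start computing. But in this family, an aromatic or oxymethine proton can be broadened beyond recognition in a spectrum that otherwise looks perfect. Lose the isolated proton of a trisubstituted ring and you draw four substituents. You might then calculate the strength of an O–H bond that does not exist. Your carbon and HSQC spectra offer no guarantee, because those signals can fade as well.

So read your count as "at least this many". Get the formula from the high-resolution mass. Take its hydrogens, subtract the C–H protons you observe, and subtract the exchangeable ones you can justify. What remains is missing. Integrate against one sharp single-proton peak, and inspect the splittings. A doublet of doublets of about 8 and 2 hertz tells you there is a meta proton somewhere. If everything is already accounted for, you need no extra experiments. If protons and carbons both come to about half, think of symmetry.

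Otherwise, here is the step to remember. Add a few microlitres of heavy water to the same tube and count again. You were taught to watch what disappears in that experiment. This time, watch what appears, and count it even if it is broad.

If you still lack carbons or correlations, warm the sample to about 328 kelvin, record HSQC and HMBC, and read the shifts from the cross-peaks. Failing that, try deuterated methanol or acetone and keep the most complete spectrum. These conditions come from very few compounds, so compare your own spectra and adjust.

Now you may decide the substitution. Link the units by HMBC, with NOESY for any ether it cannot bridge. Check that all couplings are paired and all atoms placed, and then build your model and calculate the energies.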